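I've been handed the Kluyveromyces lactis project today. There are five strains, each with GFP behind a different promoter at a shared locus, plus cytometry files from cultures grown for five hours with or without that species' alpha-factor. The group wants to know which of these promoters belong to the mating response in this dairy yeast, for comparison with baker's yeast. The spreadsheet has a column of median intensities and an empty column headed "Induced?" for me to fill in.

I can't fill that in from brightness alone. In sensitized S. cerevisiae, pheromone can give three or four times more reporter per cell regardless of promoter. I don't know whether K. lactis does this, so I need to measure it here without borrowing that number. If it does, I could call an unregulated promoter induced or miss a repressed one.

Would a titration or a STE12 knockout settle it? No, the general rise in baker's yeast depends on both dose and Ste12. It occurs in far1Δ cells too.

So I need a new run that includes untagged cells and two constitutive promoters driving our GFP at the same locus. I'll check that their transcripts hold steady and that my gates keep shmoos. After subtracting treatment-matched autofluorescence, I'll divide by linear side scatter and take treated over untreated. If the controls don't settle near one, scatter isn't doing the job.

I'll also divide each raw fold change by the controls' raw fold change, with errors from both. The spreadsheet gets raw and corrected columns, and anything clearly away from one goes to RT-qPCR.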